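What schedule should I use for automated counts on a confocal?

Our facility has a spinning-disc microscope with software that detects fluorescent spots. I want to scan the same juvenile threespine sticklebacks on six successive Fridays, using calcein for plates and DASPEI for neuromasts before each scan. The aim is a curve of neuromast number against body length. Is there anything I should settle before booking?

Spot counts are only as dependable as the labelling, and in juvenile sticklebacks DASPEI labelling becomes unreliable with repeated staining. The evidence is only anecdotal and labs disagree, but a confocal depends on the same dye. Start with one DASPEI exposure per fish across your size range, and follow plates in another cohort with weekly calcein alone. To check the effect, restain a few fish on all six Fridays, comparing counts and brightness with identically treated, stage-matched siblings new to DASPEI. Book your scans around fresh fish for each neuromast count.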